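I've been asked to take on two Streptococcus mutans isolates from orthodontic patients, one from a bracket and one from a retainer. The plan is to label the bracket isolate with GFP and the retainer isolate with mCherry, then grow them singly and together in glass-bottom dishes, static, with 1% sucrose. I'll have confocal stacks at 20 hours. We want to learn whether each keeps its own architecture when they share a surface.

The natural first move is to make those two strains and go straight to the microscope. But that ties each isolate to one construct. In this kind of culture, a clinical isolate can be confluent with a GFP construct and aggregated with an mCherry construct. If my retainer strain clumps, I won't know whether the original does. Labeling could also make two different isolates look alike.

So my first experiment has to be each labeled strain next to its unlabeled parent. I'll use three independent cultures in antibiotic-free biofilm medium, plus the labeled strain with antibiotic if we intend to keep selection on. I need to see that the cells still fluoresce, or plasmid loss might give me a false match. Then I'll take brightfield images at five or more sites per dish. Agreement within replicate variation is a pass, and a consistent difference means replacement.

A failure won't tell me why. The mCherry protein is one candidate, alongside the plasmid, marker, selection and a mutation in the transformant. I can choose strains without settling that.

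For a failing strain, I'll try the other reporter and recheck. I could build both colors of both isolates now, at the cost of two extra strains, though that isn't demonstrably better. If green and red disagree, the parent decides, even if it sides with the clumpy one. If neither matches, I'll test a fresh transformant or a different vector or marker.

Only then do I assign colors. Should the red retainer strain alone fail, I'll pair a passing green retainer strain with a passing red bracket strain. I'll mix them 1:1 at the same total inoculum as the single-strain dishes and compare each with the identically labeled strain alone. A label might still matter in a mixture, so with four passing strains I'll also run the reverse pairing.

I'll streak the parents first and book the mixture imaging once I have a passing pair.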